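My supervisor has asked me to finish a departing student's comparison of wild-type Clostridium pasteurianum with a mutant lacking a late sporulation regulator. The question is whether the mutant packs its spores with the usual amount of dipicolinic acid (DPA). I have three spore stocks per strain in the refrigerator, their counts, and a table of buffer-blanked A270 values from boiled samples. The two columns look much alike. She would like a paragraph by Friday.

Each number in that table is heat-released DPA plus whatever else absorbs in the liquid. The second contribution varies between stocks and could supply nearly the whole mutant reading, so matching totals leave my question open.

I will rerun every stock as equal paired aliquots, one boiled and one at 37°C for an hour, and subtract the unboiled supernatant's absorbance from its partner's. Both supernatants then get a terbium fluorescence measurement, exciting at 270 nm and reading at 545 nm, with same-buffer standards and a DPA spike to check recovery. My paragraph waits for that confirmation.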